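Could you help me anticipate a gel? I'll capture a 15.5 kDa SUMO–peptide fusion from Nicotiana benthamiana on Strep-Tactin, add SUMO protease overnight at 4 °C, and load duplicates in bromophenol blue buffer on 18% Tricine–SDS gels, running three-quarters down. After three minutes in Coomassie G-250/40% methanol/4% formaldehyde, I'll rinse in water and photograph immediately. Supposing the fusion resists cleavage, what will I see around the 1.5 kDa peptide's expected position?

You will probably see a blue band at or near that position in both lanes, even though no peptide was released. It will be bromophenol blue from your loading buffer.

In a high-percentage Tricine gel, this dye migrates in about the same region as very small peptides, and stopping three-quarters down keeps it in the gel. Could it wash out before the photograph? Diffusion out of a dense gel takes roughly tens of minutes or longer, so three minutes and a rinse will leave much of it behind. Your stain also has no added acid to turn it yellow. It could easily pass for Coomassie-stained peptide, while any intact fusion you load will run higher, around 15.5 kDa or somewhat above.

Duplicates will simply reproduce the dye band. Run loading buffer alone and a no-protease sample alongside, where the same band would expose the artefact. Better still, load your samples in dye-free buffer, track the run in a spare lane, and include synthetic peptide to check that your stain can detect it.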